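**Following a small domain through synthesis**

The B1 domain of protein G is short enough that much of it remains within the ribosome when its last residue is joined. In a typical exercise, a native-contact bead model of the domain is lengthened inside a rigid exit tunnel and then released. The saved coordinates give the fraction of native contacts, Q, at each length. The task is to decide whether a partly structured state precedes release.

A rushed simulation may report an early intermediate that the growth schedule itself produced. Residues that enter faster than the chain diffuses outward appear to become compressed, forming additional native contacts. The wait between additions must therefore cover movement along the tunnel, even for a domain that folds outside it.

Begin with a contact energy that reproduces experimental stability. Obtain a trial interval by dividing the real time per residue by the factor by which the model accelerates refolding. Measure how long released chains take to leave, and be wary of intervals much shorter than this.

Then perform the essential check. Simulate 30 to 50 independent chains at the trial interval and as many with tenfold slower growth. Compare mean Q, with uncertainties, length by length, and use the fastest schedule that agrees with its slower reference. Higher Q in the faster runs calls for a longer wait. Recheck before every speedup, since a single factor of ten can introduce bias.

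Evidence for the compression mechanism is limited, and no general size for the error is known. To probe it, pause growth and see whether the additional contacts decay.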